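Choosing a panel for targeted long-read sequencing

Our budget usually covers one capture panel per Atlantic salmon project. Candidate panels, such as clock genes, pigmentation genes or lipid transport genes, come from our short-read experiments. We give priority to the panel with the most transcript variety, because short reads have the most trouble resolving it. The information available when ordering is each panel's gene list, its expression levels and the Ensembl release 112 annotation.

Most people would rank the panels by mean transcripts per gene. That can undersell the best candidate, because this annotation stops at ten, apparently for technical reasons.

1. Tabulate counts for the whole unfiltered annotation. A small panel may not reveal an abrupt ending, and other releases may differ.

2. Record every ten as "at least ten". Any further isoforms would be invisible in this file.

3. List these genes separately and report their share of each panel. They may hold much of the variety we are paying to resolve.

4. Average only the remaining genes, in every panel alike. This removes ambiguous counts, but it lowers the means and is no proven remedy for bias, so never rank on these alone.

5. Compare panels by an expression-stratified permutation Wilcoxon test, with ceiling genes removed and then tied highest. Conflicting answers mean that the purchase hinges on uncertain counts.

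6. Look up ceiling genes in an independent annotation before ordering. The cap is unconfirmed, and higher counts elsewhere would support it.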